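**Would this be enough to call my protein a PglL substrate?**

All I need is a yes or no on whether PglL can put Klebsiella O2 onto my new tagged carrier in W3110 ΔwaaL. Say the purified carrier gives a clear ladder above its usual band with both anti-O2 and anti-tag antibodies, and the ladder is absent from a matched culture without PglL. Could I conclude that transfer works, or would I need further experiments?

A ladder like that forms when polysaccharide chains of different lengths are attached to the same protein, with each extra repeat slowing it a little more in the gel. The tag antibody identifies your carrier, the O2 antibody identifies the sugar, and the matched control shows that attachment requires PglL. That is the usual evidence for transfer, and it is sound here.

The host would deserve more thought if you needed efficient production. W3110 ΔwaaL keeps its own wbbH-wbbL genes, which reduce the fraction of carrier that PglL modifies with O2. Someone preparing conjugate in quantity should measure that fraction and, if it is poor although O2 is being made, remove those genes and compare the result with the parent.

You are only asking whether transfer happens, though, and in your scenario the product is plainly visible. Suppression can weaken a real ladder, but it cannot create a PglL-dependent one. An extra knockout would leave your answer unchanged.

Keep your strain, show both blots with the control, and report that PglL transfers O2 to your carrier.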